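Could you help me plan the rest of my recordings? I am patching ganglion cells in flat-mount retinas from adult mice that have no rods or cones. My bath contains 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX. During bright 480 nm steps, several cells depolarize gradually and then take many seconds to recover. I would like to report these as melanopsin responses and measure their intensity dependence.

Your interpretation is sound, and you can keep your current bath.

In retinas with working cones, that mixture can let OFF signals through, probably via GluK1 kainate receptors, causing hyperpolarization during light and bursting afterward. Labs differ on whether this happens, so people using such tissue should compare voltage before and after adding 1 μM ACET. Your mice lack rods and cones, so there is no photoreceptor signal for OFF bipolar cells to pass on, and you need no extra antagonist.

Proceed with an ordinary intensity series. Record a dark baseline, then present 15-second steps from roughly 11 to 13.5 log photons/cm²/s, allowing full recovery between them. Measure the lower voltage envelope during the final five seconds relative to baseline, and follow the decay separately. Confirm that responses emerge around 12 log photons/cm²/s and increase with brightness.

Finally, fill the cells with tracer and stain for melanopsin. Glutamate blockers leave gap junctions working, so the anatomy will help you decide whether each response is intrinsic or relayed.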